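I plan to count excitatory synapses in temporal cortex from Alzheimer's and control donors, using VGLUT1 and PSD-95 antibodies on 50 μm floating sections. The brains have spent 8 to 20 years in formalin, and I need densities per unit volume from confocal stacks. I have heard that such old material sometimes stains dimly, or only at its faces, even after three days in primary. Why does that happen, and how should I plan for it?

It does happen with some antibodies, but the cause is unsettled. Restricted penetration and reduced antigenicity are both candidates. Repeating the primary incubation improves labeling, including at depth, without retrieval or clearing. That matters because unlabeled synapses would be counted as missing.

If either marker is weak, give neighboring sections one and three 72-hour rounds at 4 °C, each with fresh antibody at your usual dilution, then wash and add secondary. Include a no-primary control and both donor groups. Image the surface and middle at identical settings. If three rounds separate puncta from background better, use three for your counts.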